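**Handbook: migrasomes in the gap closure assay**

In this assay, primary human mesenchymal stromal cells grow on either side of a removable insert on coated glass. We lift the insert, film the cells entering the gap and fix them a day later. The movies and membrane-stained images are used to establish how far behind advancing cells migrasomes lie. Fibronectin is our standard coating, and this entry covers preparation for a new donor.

Migrasomes arise on fibres left by crawling cells or by stationary cells withdrawing their edges. That second source matters when maximising total yield, where poly-L-lysine can outperform fibronectin. This assay measures only advancing cells, so the standard coating stands.

1. Apply fibronectin at 5 µg/cm², because cells must crawl into the gap.
2. Fix with paraformaldehyde and stain with fluorescent wheat germ agglutinin to reveal the fibres.
3. Measure from each cell's rear to its migrasomes, consulting the movie because neighbouring trails can overlap.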